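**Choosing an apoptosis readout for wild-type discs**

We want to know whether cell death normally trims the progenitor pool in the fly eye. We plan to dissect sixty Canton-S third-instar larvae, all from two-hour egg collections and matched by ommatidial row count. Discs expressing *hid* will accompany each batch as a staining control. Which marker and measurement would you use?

**Best answer**

Most people would ask about age differences first, but your timed collections and row counts cover that.

The gap is that your only evidence of sensitivity will come from a process forced far above its usual level. A method that catches the forced version may overlook the spontaneous one. Replication won't expose this, because every replicate shares the blind spot.

With bright *hid* discs beside sixty larvae's worth of dark ones, you could confidently dismiss progenitor death when your marker simply couldn't see it.

This can happen with anti-cleaved Caspase-3, which labels induced death well but may show almost nothing in normal eye discs. Anti-cleaved Dcp-1 can pick out a band of dying progenitors immediately anterior to the furrow. The evidence is thin, and other labs see almost no baseline Dcp-1 signal, an unexplained disagreement that you need to check in your own Canton-S.

Use Dcp-1 (Cell Signaling, Asp216) at 1:200 with phalloidin. On maximum projections of confocal stacks, outline the eye field ahead of the furrow, since whole-disc scoring dilutes a local signal. Divide positive pixels by all pixels there, keeping the threshold and microscope settings fixed.

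If you get signal, knock down *reaper*, *hid* and *grim* together with *optix*-GAL4, which should nearly abolish specific labeling. If you don't, report the marker and conditions, and leave open whether progenitors die.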